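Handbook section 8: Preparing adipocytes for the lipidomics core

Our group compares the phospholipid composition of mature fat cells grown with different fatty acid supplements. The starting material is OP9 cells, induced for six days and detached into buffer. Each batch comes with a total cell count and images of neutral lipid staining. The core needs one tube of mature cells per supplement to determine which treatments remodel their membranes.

1. Reserve some well-mixed suspension before spinning. It records what you started with.
2. Centrifuge gently and keep everything. Expect this pellet to contain all stages, roughly 7–40 µm, including many cells over 35 µm. Skimming alone could send the core little besides spilled lipid.
3. Inspect pellet, liquid and surface for lipid-rich cells with nuclei. Cultures differ for unknown reasons, and adipocytes from C3H10T1/2, human marrow stromal or mouse ear mesenchymal cultures can float.
4. Count and size the pellet against the reserve for every supplement, concentrating above 30 µm. The evidence for pelleting is qualitative, so recovery needs checking. Trace shortages to upper fractions or to free oil, which suggests breakage.
5. Identify mature cells by size plus droplet morphology, because many small cells take up the stain.
6. Harvest and wash a floating layer if present. For pelleted adipocytes or defined sizes, use a micropillar size sorter calibrated with your cells. An unsorted pellet adds immature membranes to the profile, and conventional fluorescence sorting can lose half or more of the large cells.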